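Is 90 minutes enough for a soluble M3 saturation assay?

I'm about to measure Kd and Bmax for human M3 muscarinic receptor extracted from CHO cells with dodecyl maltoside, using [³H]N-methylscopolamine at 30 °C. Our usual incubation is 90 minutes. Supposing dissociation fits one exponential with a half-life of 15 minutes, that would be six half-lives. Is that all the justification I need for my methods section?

No. The half-life argument assumes that ligand binds in one simple step, and a clean dissociation curve doesn't prove that. A detergent-solubilized muscarinic receptor can show single-exponential dissociation while its binding climbs to an early peak and then spends hours dropping to a lower, stable level. Reading too soon then overestimates final binding. This hasn't been established for M3 in dodecyl maltoside, so find out with one long time course.

1. Prepare replicate tubes with radioligand near your best estimate of Kd. Use the buffer, detergent concentration, and temperature intended for the real assay, and keep bound ligand below about a tenth of the total.
2. Prepare matching tubes with excess atropine for every time point.
3. Separate bound from free ligand at 20 minutes and 1, 3, 9, 15, and 21 hours. Keep going even if the first points agree.
4. Subtract the atropine blanks and plot specific binding against time.
5. Choose the incubation from the shape of the curve.
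   - If it climbs and stays there, take the earliest stable time. Your 90 minutes is fine if it lies in that stretch.
   - If it goes up, comes down, and levels out, pick a time well inside the late flat stretch. Continuing inactivation of the entire population would not level out above zero.
   - If it is still climbing at 21 hours, add later points.
   - If it never stops dropping, suspect inactivation and try again at a lower temperature.
6. Run the saturation assay at the chosen time and fit B = Bmax × L/(Kd + L), with L as free ligand. A Hill coefficient near 1 is no replacement for the earlier steps, since it is compatible with an overshoot.

If you can't do the time course, stay with 90 minutes and describe Kd and Bmax as apparent values at that time. If you can, give your incubation time in the methods, along with the interval over which binding stayed constant.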